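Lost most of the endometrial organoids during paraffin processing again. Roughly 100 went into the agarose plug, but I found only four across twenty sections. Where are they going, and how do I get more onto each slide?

Most are probably still in the block. A hundred organoids scattered through a plug several millimetres deep are very sparse, and twenty consecutive 5 µm sections sample only 0.1 mm, so four is about what you'd expect. Otherwise, they may have settled at one face and been trimmed away, or stuck to plastic during the final transfer. Loss from solid agarose during processing is less likely.

Check by cutting the existing block at 50 µm steps and viewing the sections unstained with the condenser lowered. Keep the ribbons in between, as you may rescue this experiment. If organoids are visible before staining but leave holes afterwards, they're detaching, so use charged slides and bake for an hour at 60°C.

Next time, concentrate them in one plane that you can find:

1. Coat tips and tubes with 1% BSA and use wide-bore tips. Pool two or three wells if you can.
2. Remove the matrix with cold recovery solution for 30 to 60 minutes so they pack closely, then fix in 4% PFA for 30 to 60 minutes.
3. Wash, tint briefly with haematoxylin so you can see them, and let them settle or spin at about 100 g. Remove nearly all the liquid.
4. Resuspend in just 20 to 30 µl of 2% low-melting agarose or warm HistoGel. Keep it molten in a small flat-bottomed mould for a few minutes while they sink, then chill.
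5. Confirm under the microscope that they're in the plug, cap it with more agarose for handling and ink the top. Process in biopsy paper and embed with the organoid face down.
6. Collect ribbons from first contact with the agarose, checking every fifth section. If a core facility cuts for you, ask explicitly for no rough trimming.

If numbers remain tight, or large cysts collapse on release, fix an intact dome and encase it in agarose. For just a few markers, whole-mount staining avoids sectioning altogether.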